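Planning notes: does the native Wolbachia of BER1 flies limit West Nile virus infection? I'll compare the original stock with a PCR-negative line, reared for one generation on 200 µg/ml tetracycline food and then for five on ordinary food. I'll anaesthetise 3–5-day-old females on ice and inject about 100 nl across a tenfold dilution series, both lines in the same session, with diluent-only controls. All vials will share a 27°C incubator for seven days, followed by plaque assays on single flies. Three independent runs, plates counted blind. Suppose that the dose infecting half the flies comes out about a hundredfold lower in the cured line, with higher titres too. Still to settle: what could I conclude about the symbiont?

I could conclude that the native Wolbachia very probably gives BER1 females strong resistance to injected West Nile virus. Flies carrying it need about a hundred times more virus to become detectably infected, and they support lower titres.

The main alternative is that tetracycline itself left the cured line more susceptible. It can impair mitochondria, but five generations on ordinary food allow ample time for the drug to clear and its direct effects to fade. Altered gut bacteria or drift in the treated line could persist, but either would be an unlikely source of a hundredfold shift in the same stock, particularly with an injection that bypasses the gut. An effect of this size and direction also fits Wolbachia's established protection of Drosophila against RNA viruses.

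Handling cannot reasonably explain it either. Both lines share the same ages, anaesthesia, injection sessions and incubator, and variation in injected volume is tiny beside two full dilution steps. Blind counting and three independent runs cover scoring bias and a single bad day.

I'll fit infection against log dose, including run as a factor, and report the ratio of the 50% infectious doses with its confidence interval. I'll compare titres among infected flies at matched doses, so that negatives don't distort the averages. The claim will be that the symbiont limits both establishment and accumulation of virus, as measured on day seven at 27°C.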